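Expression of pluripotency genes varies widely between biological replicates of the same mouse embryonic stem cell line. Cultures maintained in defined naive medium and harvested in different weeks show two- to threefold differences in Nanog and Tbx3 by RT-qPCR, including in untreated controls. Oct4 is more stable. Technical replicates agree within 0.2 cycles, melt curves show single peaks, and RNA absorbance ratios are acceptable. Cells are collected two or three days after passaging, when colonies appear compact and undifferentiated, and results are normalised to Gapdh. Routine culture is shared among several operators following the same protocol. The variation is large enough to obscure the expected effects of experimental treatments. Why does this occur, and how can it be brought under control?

The likeliest cause is variation in the state of the cultures at harvest. Nanog and Tbx3 respond quickly to density and signalling, well before Oct4 or morphology changes, so day two and day three cultures are not equivalent. Seed a counted number of single cells, around 15,000 per cm², feed at 24 hours and lyse directly in the well at 48 hours. One operator should handle each experiment, including the preceding two passages.

If the medium is 2i, keep that interval after feeding exact. CHIR99021 can let phospho-ERK return from about eight hours despite PD0325901, which can lower Nanog. This may not hold in every lab, so check by blotting phospho-ERK and total ERK at 4, 8 and 24 hours after feeding, with Nanog qPCR alongside.

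Medium age and culture history come next. Use single-use inhibitor and LIF aliquots, keep to the same supplement lots, and use complete medium within a week. Start experiments at a fixed passage after thawing from one mycoplasma-tested bank.

Normalisation may also contribute, because Gapdh varies with metabolic state, and tight technical replicates only show that the PCR is precise. Use the geometric mean of three validated references, such as Tbp, Ppia and Ywhaz.

To distinguish these, first reverse-transcribe the stored RNAs in one batch and run them together with the extra references. If the spread shrinks, it arose in measurement. Otherwise, compare day two and day three harvests in fresh and older medium, all from one cell suspension.

Some weekly variation will remain, so pair every treatment with a control from the same plating and analyse ΔCt values with experiment as a blocking factor. This may also recover effects in the existing data.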